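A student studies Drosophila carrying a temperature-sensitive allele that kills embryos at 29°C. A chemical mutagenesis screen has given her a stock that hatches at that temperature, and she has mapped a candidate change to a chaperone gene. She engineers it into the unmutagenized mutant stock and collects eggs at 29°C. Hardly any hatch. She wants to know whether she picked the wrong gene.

Hatching requires a minimum level of function, so embryos far below that level and embryos just below it both score as dead.

**Why does her count leave the matter open?** The screened stock may carry additional variants that helped it over that minimum. Separated from them, a useful chaperone change could still yield almost no larvae at 29°C.

**What should she measure next?** She should test the parental stock at successive 0.5°C decrements to find where larvae first appear, because a small benefit should be visible there. No standard offset is established. After fixing a series from that point to 29°C, she should run parental, screened and engineered stocks together, with identical shift timing and temperatures checked at the eggs. Within each temperature, she compares eggs hatched divided by eggs laid per female.

**Which outcomes would settle it?** Rescue in independent engineered lines only below 29°C would establish partial suppression. She should abandon the candidate only if it fails even where the parent starts surviving and undoing it in the screened stock leaves rescue intact.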